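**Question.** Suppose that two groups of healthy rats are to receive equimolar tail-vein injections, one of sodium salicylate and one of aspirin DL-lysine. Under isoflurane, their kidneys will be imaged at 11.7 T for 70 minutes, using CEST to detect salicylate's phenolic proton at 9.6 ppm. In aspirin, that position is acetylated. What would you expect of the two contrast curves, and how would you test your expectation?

**Model answer.** One group receives the substance that the instrument detects, and the other receives something that must first become it. It is tempting to predict a later, smaller signal from the second.

That prediction assumes that both substances travel through the body alike. A chemical group that hides a signal can also alter protein binding and tissue entry. If the group is removed quickly compared with the time needed to accumulate in an organ, its removal costs little, and differences in transport may decide the ranking.

Here blood and liver esterases remove the acetyl group within minutes. Ranking the agents by their signal before injection could therefore underrate aspirin and discard the better one.

In healthy mouse kidneys, aspirin DL-lysine gives faster-rising contrast, reaching roughly 15% against 5% for sodium salicylate, with both peaking at 30–40 minutes. The evidence is thin, and weaker albumin binding is only a possible explanation. For rats, I would suspect that aspirin matches or beats salicylate, without assuming the same ratio or timing.

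To find out, I would confirm a tolerated dose, dissolve the aspirin freshly, and collect a B0 map and baseline images. I would then record both groups throughout the 70 minutes with 6 µT saturation for 3 seconds, and compare the slopes and peaks after baseline subtraction.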